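On a blot of intact protein complexes, a tagged mutant channel may show just one undersized band, although it works in cells. The antiserum can overlook the complete channel, perhaps because its sites are buried or disrupted, or the complex is scarce. Even an antibody to the tag can fail.

On cell surfaces, the receptor Siglec-1 holds nearby sialic acid sugars, and one tightly binding antibody consequently undercounts it. Clip away the sugars and staining climbs, imitating increased expression. In both examples, poor detection is easily mistaken for low abundance.

**Apply the idea**

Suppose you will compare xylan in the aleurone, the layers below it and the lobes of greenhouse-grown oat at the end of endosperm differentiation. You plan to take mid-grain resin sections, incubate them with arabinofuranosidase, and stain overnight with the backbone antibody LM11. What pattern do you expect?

One reagent is being asked to find a molecule in several chemical surroundings. If those surroundings restrict access unequally, they create contrast of their own.

| Part | Blot | Cell surface | Oat |
|---|---|---|---|
| Target | Complete channel | Siglec-1 | Xylan |
| Obstacle | Possibly adjacent subunits | Bound sugars | Arabinose and probably acetyl groups |
| Misreading | Assembly fails | Receptor is sparse | Some walls lack xylan |

The comparison warns of undercounting, but the pattern is particular to oat. The aleurone will be bright, the lobes faint, and three to four layers below the aleurone nearly blank, despite containing xylan.

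**What to do**

Unlike the Siglec-1 case, this one needs more than an enzyme. Those layers label strongly after NaOH, probably because alkali releases acetyl groups that survive arabinofuranosidase. Swell the walls with 2 M urea for 30 minutes and wash. Start with 0.1 M NaOH for 30–60 minutes at room temperature, adjusting until labeling levels off without section damage. Wash to neutrality before staining. Image adjacent enzyme-only and buffer-only sections at the same settings, and read distribution from the alkali set.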